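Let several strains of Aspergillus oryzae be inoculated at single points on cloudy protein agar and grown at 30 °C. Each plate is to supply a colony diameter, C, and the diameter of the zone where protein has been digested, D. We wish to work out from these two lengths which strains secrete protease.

Equating no visible rim with no enzyme would misclassify some producers. The rim measures (D − C)/2 and vanishes once C reaches D. At 30 °C this fungus does overgrow its clearing, so we need D to outrun C. Three days of growth followed by seven at 4 °C can achieve that, plausibly by stopping growth while digestion continues, though neither that mechanism nor the superiority of this timing is established. Weak activity may still leave no rim. Therefore use nitrate-free skim milk, measure after chilling, and verify important negatives in culture supernatants.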